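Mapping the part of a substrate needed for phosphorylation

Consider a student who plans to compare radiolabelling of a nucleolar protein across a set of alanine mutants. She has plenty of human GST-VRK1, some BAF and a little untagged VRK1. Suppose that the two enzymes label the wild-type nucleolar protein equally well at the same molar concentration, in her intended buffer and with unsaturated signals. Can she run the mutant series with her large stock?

An enzyme's tag becomes a concern when the only evidence for a substrate comes from a GST fusion. For example, GST-VRK1 radiolabels free histone H3, whereas VRK1 freed of GST gives no detectable H3 signal despite undiminished activity on BAF. Here, however, the untagged enzyme labels the nucleolar protein just as well as the fusion, under the conditions to be used. Because the signals are unsaturated, their agreement is meaningful. This activity does not need GST, and the ordinary procedure applies.

1. Measure the concentration of the wild-type protein and each mutant, and check on a stained gel that they are intact.

2. Prepare one master mix of GST-VRK1 in the same buffer as before, so that every reaction receives the same amount of enzyme.

3. Add equal molar amounts of wild-type or mutant protein to separate tubes. Include BAF to confirm activity, a tube without substrate, and a separate wild-type reaction without enzyme.

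4. Start the reactions with radiolabelled ATP. Keep the established temperature and incubation time, and stop each with SDS sample buffer.

5. Separate the products by electrophoresis, stain the gel, and record an exposure in which no band of interest is saturated.

6. Subtract the background, divide each radioactive signal by the amount of substrate in its lane, and express the result relative to the wild type on the same gel.

7. Repeat with independently assembled reactions. Take mutants with consistently reduced labelling forward as candidates for phosphorylation sites or residues involved in recognition.

Preparing more cleaved enzyme would spend time and material on a question that is already answered for this protein. The student should run the series with her GST-VRK1 stock.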